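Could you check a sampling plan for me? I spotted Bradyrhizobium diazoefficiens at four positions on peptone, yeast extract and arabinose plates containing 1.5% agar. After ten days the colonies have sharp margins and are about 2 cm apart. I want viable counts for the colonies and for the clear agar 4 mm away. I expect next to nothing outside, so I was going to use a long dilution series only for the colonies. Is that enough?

Yes, that is enough. Clear agar needs a long series when this organism is swimming through a soft gel, around 0.35%, where it can reach roughly 10⁷ CFU/ml several millimetres past the visible margin. Your plates contain 1.5% agar. The cells cannot swim through that, so the margin is a fair guide to where they are.

Take the outside samples first, using a fresh sterile tool for each. Break up about 100 µl of agar thoroughly in 900 µl of diluent and spread 100 µl of the suspension without further dilution. One colony would correspond to about 100 CFU/ml of agar. Treat a piece from an uninoculated plate in the same way.

Next, cut out each colony whole, disperse it in a known volume and make a tenfold series. Plate triplicate 20 µl drops and count after about five days. CFU per colony equals the mean count times the suspension volume, divided by the product of drop volume and dilution, with volumes in millilitres. Report outside samples with no growth as below the detection limit.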